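What goes down the sink with used culture medium? If you have given cells a fluorescent form of the lipid sulfatide, it takes most of the breakdown products, because the cells export them. Measure the cells alone and their metabolism seems slower than it is.

If you have cultured pieces of mouse gut overnight, it takes the villi, small fingers of lining that fall off and may contain all the detectable gene response. The remaining wall still yields plenty of RNA. Each experiment keeps a respectable-looking sample from which the signal has departed.

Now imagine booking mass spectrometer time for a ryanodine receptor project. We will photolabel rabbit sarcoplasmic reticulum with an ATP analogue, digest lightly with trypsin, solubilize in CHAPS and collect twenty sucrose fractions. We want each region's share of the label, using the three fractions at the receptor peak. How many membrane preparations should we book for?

Before counting replicates, notice that seventeen fractions go unread. Whenever the discarded material differs from the retained material, repetition just reproduces the bias. Our peak corresponds to the cells or gut wall, and the upper gradient to the medium. If departed pieces held 40% of the label, a region with a true share of 30% would average 50%, however many preparations we made.

Digested receptor can indeed sediment like intact receptor while a heavily labeled fragment of about 70 kDa remains near the top. Detergent probably releases it, though the evidence is thin. So book a pilot first. Run undigested material beside digests labeled with and without excess ATP, and examine all twenty fractions and the pellet. Identify every competable band, because the calcium pump also binds ATP and can accompany shed pieces. Compare with a directly loaded digest of labeled, purified receptor. Then sum each receptor fragment's competable signal across the gradient, and choose your replicate number from how those corrected shares vary between preparations.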